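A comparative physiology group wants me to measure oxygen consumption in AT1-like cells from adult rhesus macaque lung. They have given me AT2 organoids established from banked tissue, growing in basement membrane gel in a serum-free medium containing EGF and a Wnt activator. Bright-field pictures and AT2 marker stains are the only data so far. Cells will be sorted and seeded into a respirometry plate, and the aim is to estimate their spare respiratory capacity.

Spare capacity means little in a cell that was half killed during harvest. That makes me wary of copying the conventional differentiation medium, with mitogens and Wnt stimulation removed and a LATS inhibitor added. Adult human organoids treated that way can become small, vacuolated balls that resist gentle dissociation. Yet they also make AGER when the inhibitor is just added to their complete growth medium, where they go on growing.

So full medium plus inhibitor is my lead condition. I cannot assume it transfers: the experience is human, used heregulin-1 instead of EGF, and includes no numerical gain in survival. A macaque pilot comes first.

1. Grow the domes for around ten days.
2. Keep all the supplements and add TRULI, trying a few doses around 10 µM. Maintain this for seven days, with fresh medium every second or third day.
3. Fix some domes whole and stain for AGER and SFTPC, having confirmed that the antibodies recognise macaque proteins.
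4. Disrupt the others in TrypLE, about 1 mL per six-well plate well, at 37°C. Triturate and examine them every four minutes, ending when they are mainly single cells. Even this route can require thirty minutes.
5. Add 10 mL of cold wash medium, centrifuge for five minutes at 400 × g, and wash away any leftover gel.
6. Sort viable AGER-positive singlets, since AT2 cells will probably persist. Choose the dose and digestion time by the number recovered per dome. If intact domes stain well but the suspension does not, suspect cell loss or epitope cleavage.
7. Seed equal numbers, let them equilibrate at 37°C, and verify that a titrated uncoupler clearly raises oxygen consumption before calculating maximal minus basal respiration.

If the macaque cells behave like human ones, most will be partway between AT2 and AT1. My report must not present their respiration as that of mature AT1 cells.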